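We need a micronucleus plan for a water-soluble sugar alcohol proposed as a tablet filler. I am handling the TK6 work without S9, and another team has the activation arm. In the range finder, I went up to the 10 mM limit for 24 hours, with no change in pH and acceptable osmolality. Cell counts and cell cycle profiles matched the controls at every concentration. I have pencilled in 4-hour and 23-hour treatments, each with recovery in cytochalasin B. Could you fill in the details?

Your two treatments are suitable. A one-day exposure becomes questionable with suspected weak genotoxicants that slow the cycle, such as oestradiol, where cells may not reach mitosis before washout. Those warrant an additional 48-hour exposure. Your cells multiplied and cycled normally at the limit concentration, so they are already dividing in the filler's presence. Go ahead with the standard design.

1. Plate exponentially growing cells at 100,000 per mL one day ahead. Prepare duplicate cultures, with vehicle and suitable positive controls for both schedules.
2. Use at least three concentrations, such as 2.5, 5 and 10 mM. For a soluble, nontoxic substance, the limit concentration sets the top dose, and you need not force growth down by half.
3. Remove the filler by washing after 4 or 23 hours. Resuspend in medium containing cytochalasin B at 4.5 µg/mL, and collect the cells 23 hours later, at hours 27 and 46. Stay below one million cells per mL throughout, writing down any dilution.
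4. Confirm growth in matching cultures without the blocker. Take log2(final count/initial count), allowing for dilution, to obtain doublings. Divide the treated value by the control value and multiply by 100 for relative population doubling.
5. Code the slides and score at least 2,000 binucleated cells per concentration. Check that vehicle values fall within your historical range and that the positive controls respond.
6. Call the result positive if either schedule gives a significant, concentration-related increase that exceeds historical control limits. Repeat the experiment if the answer is borderline.

If both schedules are valid and show no increase, report the filler as negative without metabolic activation. Attach the range finder's counts and profiles as support for the timing, and combine your findings with the other team's for the overall conclusion.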